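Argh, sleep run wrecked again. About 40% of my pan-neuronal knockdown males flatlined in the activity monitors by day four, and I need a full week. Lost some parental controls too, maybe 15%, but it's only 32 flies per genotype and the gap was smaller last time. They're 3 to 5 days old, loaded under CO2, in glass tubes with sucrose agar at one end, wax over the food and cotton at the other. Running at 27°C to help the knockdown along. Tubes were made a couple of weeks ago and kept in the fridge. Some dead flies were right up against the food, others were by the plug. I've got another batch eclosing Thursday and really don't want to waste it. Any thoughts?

My best bet is drying food, since your controls are dying too, and two-week-old tubes can shrink quickly at 27°C. The knockdown flies may also be frailer, but roughly 13 deaths versus 5, with a smaller gap last time, doesn't settle that. Where they died tells you little.

Check the old tubes today for cracked agar, gaps against the glass or leaky wax. Then, for Thursday's batch:

- Make fresh tubes a day before loading, with about 2 cm of 5% sucrose and 2% agar. Seal them well and let condensation clear, since droplets trap flies.
- Hold humidity around 60 to 70% with water trays, keep monitors away from the fan, and check the actual shelf temperature.
- Sort under brief CO2 at least a day ahead, then load by aspirator.
- Load 64 per genotype if you can, split between 25°C and 27°C. If space is tight, use 25°C, accepting possibly weaker knockdown.

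Keep some siblings in ordinary food vials at 27°C. If knockdown males die there too, the genotype is probably responsible, so try adult-only knockdown with GAL80ts. If they die only in fresh sucrose tubes, use regular fly food for all genotypes.

Exclude flies that die from the sleep analysis and report the numbers, because their decline can score as extra sleep.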